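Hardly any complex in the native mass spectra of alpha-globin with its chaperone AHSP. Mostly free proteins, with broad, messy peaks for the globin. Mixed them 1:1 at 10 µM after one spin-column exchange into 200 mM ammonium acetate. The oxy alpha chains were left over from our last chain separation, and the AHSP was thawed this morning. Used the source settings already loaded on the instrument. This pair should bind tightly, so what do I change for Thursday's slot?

My best bet is that the leftover alpha chains have deteriorated. Isolated chains readily oxidise, lose haem and aggregate, which would explain why the globin looks worst. Residual salt and a harsh source come next.

1. Check the chains before Thursday. Spin them and take a UV-visible spectrum. Oxy chains have a Soret peak near 415 nm and distinct bands near 541 and 576 nm. If these have shifted or flattened, or there's a pellet, make fresh chains and keep them on ice. A denatured mass will reveal oxidation or leftover PMB, if you used it.

2. Desalt more thoroughly. One spin column often leaves enough salt to broaden peaks. Exchange each protein twice into ammonium acetate near pH 7 on the day, remeasure concentrations, then mix.

3. Soften the source. Lower the cone voltage, collision energy and temperature, tuning on fresh haemoglobin until the tetramer survives without haem loss.

On Thursday, spray each protein alone first, confirming AHSP's mass too. Apo-globin under gentle conditions suggests damaged chains, while high-mass tails suggest salt. Then ramp the voltage on the mixture: complex that appears only at the low end implicates the source.

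If it's still missing, run the mixture and each partner on analytical SEC, following 280 and 415 nm, to check binding in solution.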